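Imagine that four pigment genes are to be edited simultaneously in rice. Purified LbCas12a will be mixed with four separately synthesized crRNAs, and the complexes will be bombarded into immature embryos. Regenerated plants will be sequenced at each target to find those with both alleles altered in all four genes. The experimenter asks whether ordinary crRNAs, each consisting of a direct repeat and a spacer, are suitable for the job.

Guide layout matters when rice transcribes several crRNAs from an integrated construct. There, a compact array with only terminal ribozymes can edit poorly, so one starts with a dedicated Pol II cassette with ribozymes around each guide, and compares the two because laboratories' results differ. Here, however, the guides are already separate molecules, loaded onto the protein before delivery. The cell transcribes none of them, so promoters and ribozymes have no role. Order the ordinary crRNAs, assemble the complexes, and bombard and genotype as planned.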